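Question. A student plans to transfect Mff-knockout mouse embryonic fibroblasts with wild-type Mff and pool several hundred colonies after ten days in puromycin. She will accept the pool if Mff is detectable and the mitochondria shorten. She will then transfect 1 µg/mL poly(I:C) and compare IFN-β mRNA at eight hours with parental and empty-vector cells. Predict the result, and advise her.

Model answer. The usual worry, an unlucky integration site, can be set aside because she is pooling hundreds of colonies.

More important is that she will certify the cells by one activity and then rely on them for another. Machinery can be present and visibly working while a further requirement goes unmet, so such checks overestimate success. In fruit flies, the actin cones that separate bundled sperm can travel normally without wrapping each sperm in its own membrane.

Her dividing mitochondria resemble those moving cones: they show activity, but leave open whether Mff supports MAVS signalling. The pool may pass inspection and still respond poorly, persuading her that the knockout's defect has nothing to do with Mff.

In these fibroblasts, she should in fact expect IFN-β near the empty-vector level. Stably expressed wild-type Mff can become excessively phosphorylated at serine 146, an AMPK site, and this probably explains the failure. Why stable expression has that effect is unknown.

She should lipofect about 1.25 µg of plasmid per well of a six-well plate, omit selection, and stimulate well-fed cells about 24 hours later. She should judge the add-back by its ratio of phosphorylated to total Mff relative to parental cells, and confirm IFN-β recovery. If she needs a permanent line, she should use non-phosphorylatable S146A.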